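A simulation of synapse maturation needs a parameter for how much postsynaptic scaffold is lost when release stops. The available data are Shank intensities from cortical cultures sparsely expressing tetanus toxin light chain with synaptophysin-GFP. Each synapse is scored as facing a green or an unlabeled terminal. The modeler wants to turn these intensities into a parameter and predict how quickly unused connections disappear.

Let active synapses average A and silenced synapses S. Because the toxin acts catalytically, some fraction f of unlabeled terminals may have lost VAMP2, whatever the GFP cutoff. Unlabeled synapses therefore average (1 − f)A + fS. Subtracting this from S gives (1 − f)(S − A), so the simulation inherits an understated loss.

To make f zero, measure A at green terminals in sister cultures given a matched reporter-only virus. Measure S at green terminals in toxin cultures, and calculate S − A within preparations. Evidence on f is only qualitative; check yours by staining uncleaved VAMP2.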